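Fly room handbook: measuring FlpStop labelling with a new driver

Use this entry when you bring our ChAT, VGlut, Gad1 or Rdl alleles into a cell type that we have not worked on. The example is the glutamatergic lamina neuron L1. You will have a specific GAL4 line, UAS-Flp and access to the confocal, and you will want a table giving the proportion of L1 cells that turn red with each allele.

1. Write a prediction for each allele from transmitter identity, transcripts or staining. The cassette's own UAS does not guarantee expression, because silent host genes seem able to silence it. In L1, expect VGlut to label most cells and Gad1 few or none. Look up Rdl separately, because receptor expression does not follow the transmitter a cell releases.
2. Include an independent UAS-GFP, so that dark cells remain countable.
3. On day one, cross doubtful alleles to nSyb-GAL4 with UAS-Flp, and add any that prove dark later. Patterned labelling shows that the stock works. No labelling points to the stock or cross.
4. Run an allele known to label L1 alongside. Its failure would implicate the driver, Flp or staining.
5. Divide double-positive by GFP-positive cells for each brain. This is a minimum for inversion, since flipped cells may not glow.
6. Enter zero as a valid result when both controls label. To learn whether those cells inverted, sort them for orientation-specific PCR.
7. Verify every prediction, because the evidence for silencing is narrow. Red signal does not prove host-gene expression.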